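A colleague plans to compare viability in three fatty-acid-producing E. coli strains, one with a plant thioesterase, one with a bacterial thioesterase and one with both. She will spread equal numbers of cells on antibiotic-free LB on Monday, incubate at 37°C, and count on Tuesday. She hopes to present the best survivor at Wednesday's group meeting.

She should keep Tuesday's plates and recount them until no strain gains colonies. At room temperature after the first night, some such producers reportedly take about five days to finish, while a close relative takes two. Tuesday's numbers could therefore fall short, possibly by a different amount for each strain. A lagging strain may prove far more viable than a quick one, or just as frail.

She should mark the first colonies, leave the plates wrapped on the bench, and look again on Wednesday and Saturday, continuing if needed. The ranking should move to the following week's meeting.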